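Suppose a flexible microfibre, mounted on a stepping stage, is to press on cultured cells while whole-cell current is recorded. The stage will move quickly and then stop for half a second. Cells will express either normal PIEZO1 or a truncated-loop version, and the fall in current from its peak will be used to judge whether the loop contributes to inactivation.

Assume, as a simplification, that current factors as I(t) = C × A(t) × p(t), where C is constant, A is the fraction of channels not inactivated and p is their open probability at the present force. Then

I(end)/I(peak) = [A(end)/A(peak)] × [p(end)/p(peak)].

Only the first factor measures inactivation. Cells relax under a stationary probe, so if p follows the falling force, current decays even when A barely changes. This is the likely, though unproven, reason that poking can miss wedge defects in mouse PIEZO1 in Neuro2a cells.

Steady suction should keep the second factor nearer one. Therefore pressure-clamp both constructs, comparing the fraction left after 500 ms at −60 mmHg. Probe A separately by measuring how much 500 ms at −20 mmHg reduces an immediately following test response.

Outcomes vary by lab, and a fibre may behave differently. Check both instruments with wild type, the truncation and a known slow mutant, scoring time constant and fraction remaining at equal times, and making sure the slow mutant is detected. Accept normal inactivation only when suction decay and availability both equal wild type's.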